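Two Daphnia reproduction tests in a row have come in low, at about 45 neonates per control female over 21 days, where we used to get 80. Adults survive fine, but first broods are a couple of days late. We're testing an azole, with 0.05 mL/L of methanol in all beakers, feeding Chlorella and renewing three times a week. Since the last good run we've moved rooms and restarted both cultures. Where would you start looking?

I'd start with temperature, then food. Late first broods with good survival suggest slow development, and a room running 2–3 °C cooler could explain the delay.

1. Put a logger in a beaker on the test shelf for 48 hours. Aim for a steady 20–21 °C, using an incubator or bath if needed. Also confirm 16 hours of light at about 1,000–1,500 lux.
2. Check the ration as carbon, because restarted Chlorella may differ in cell size and quality. Redo your calibration and feed 0.1–0.2 mg C per animal daily from exponentially growing algae. Small, pale adults point towards food.
3. The restarted Daphnia may still be recovering. Confirm the clone, allow three uncrowded generations, and use neonates under 24 hours old from the third to fifth broods.
4. If the move changed your water supply, check hardness, pH and chlorine, and make fresh medium.

Methanol is unlikely if the good runs used the same level, but add a solvent-free control, which you currently lack.

If temperature is right, compare current and fresh algae, with and without methanol, using ten animals each. First-brood timing and size should separate them within twelve days. If all remain slow, get new stock. Your 45 is below OECD 211's minimum of 60, so both tests need repeating.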